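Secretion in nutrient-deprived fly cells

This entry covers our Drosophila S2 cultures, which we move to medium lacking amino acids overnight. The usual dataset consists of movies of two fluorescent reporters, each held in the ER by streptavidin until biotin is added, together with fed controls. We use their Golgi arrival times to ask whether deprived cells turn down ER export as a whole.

Each arrival curve arises from biotin entering the cell, the reporter leaving its hook, and transport. Deprivation could slow the first two steps and delay both reporters without changing export.

1. Prepare fed, 2-hour and overnight-deprived cultures for every assay. Brief deprivation checks whether each can detect slowing.
2. Add a cargo held by self-aggregating mutant FKBP and freed with 50 µM synthetic FKBP ligand, because this bypasses biotin. Confirm that it works in S2 cells.
3. Dilute triggers in each culture's own medium to avoid refeeding.
4. Tag the fly ERGIC-53 homolog at its native locus, image every few seconds, and compare how fast new peripheral puncta initially brighten. This removes release altogether, although recycling makes it a proxy.
5. Image released cargoes every minute with a Golgi marker, since fly Golgi stacks are scattered. Fit the normalized rise to 1 − exp(−kt) and compare half-times, ln(2)/k.
6. Require slowing in all three assays before calling it general, because hooked reporters can stay late while the others recover. Recovery timing in fly cells needs your own time course.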